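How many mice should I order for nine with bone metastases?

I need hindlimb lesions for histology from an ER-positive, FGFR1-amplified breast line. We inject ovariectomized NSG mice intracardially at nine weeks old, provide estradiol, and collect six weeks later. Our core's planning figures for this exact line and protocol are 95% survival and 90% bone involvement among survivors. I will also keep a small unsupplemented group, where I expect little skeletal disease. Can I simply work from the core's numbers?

Padding this order for heavy mortality and widespread disease in the unsupplemented group would waste animals. Those allowances matter when a line characterized in young mice is moved into mice over a year old. Such hosts can sustain ER-positive metastases in the brain and the rest of the body without added estradiol, even after ovariectomy, so the earlier hormone requirement becomes a poor guide.

Your mice are nine weeks old at injection and fifteen at collection, just like those behind the core's figures. The ordinary calculation applies.

1. Multiply survival by incidence among survivors. Each injected mouse has a 0.95 × 0.90 = 0.855 chance of providing usable tissue.

2. Divide your target by that probability. Here, 9/0.855 is about 10.5, so eleven supplemented mice meet the target on average.

3. Decide how much risk of a shortfall you can accept. For 90% assurance, find the smallest N for which the binomial probability of at least nine successes reaches 0.90. With your inputs, that is twelve. Check whether the core's figures already include failed injections, and add its usual allowance if they do not.

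4. Order the unsupplemented controls in addition to those twelve, and assign treatment at random. Expecting little skeletal growth is reasonable for an estradiol-requiring line at this age. If you want a formal comparison, size that group with a standard power calculation.

5. Scan weekly and look for signals that increase above the background of a tumor-free mouse. Apply your normal welfare checks to both groups, including neurological signs, because withholding estradiol does not rule out brain lesions.

6. At collection, image the dissected hindlimbs and confirm tumor in sections. Whole-body light alone cannot tell you that a lesion is in bone.

State the host age in your methods, and go ahead with the six-week schedule.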